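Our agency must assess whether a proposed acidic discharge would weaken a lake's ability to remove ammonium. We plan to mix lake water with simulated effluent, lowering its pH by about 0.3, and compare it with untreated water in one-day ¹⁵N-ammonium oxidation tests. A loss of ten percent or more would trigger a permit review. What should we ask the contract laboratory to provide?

Request starting and final ammonium concentrations and ¹⁵N fractions for both treatments. Your trigger lies where methods can disagree: in one lake, comparable acidification reduces rates based on the starting fraction by 10–15%, with no reduction by nitrite isotope dilution. Your effluent needs its own check, because any extra unlabeled ammonium released during the test would make oxidation look slower.

Have the laboratory try recomputing each rate as labeled product divided by time and by that treatment's mean fraction. Attribute a loss to the discharge only if it remains afterward and appears again in a fresh sample.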